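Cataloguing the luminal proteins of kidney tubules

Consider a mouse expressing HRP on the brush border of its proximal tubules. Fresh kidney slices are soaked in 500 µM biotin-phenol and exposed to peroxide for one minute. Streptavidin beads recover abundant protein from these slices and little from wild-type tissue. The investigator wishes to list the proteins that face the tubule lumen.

Recovery that depends on HRP does not establish proximity. Excess radicals can travel micrometres and label extracellular matrix most strongly, so tubular basement membrane could dominate this catalogue.

Before purifying anything, image enzyme and biotin across complete tubules. Decrease substrate through a series such as 50, 20 and 10 µM, holding other conditions fixed, until biotin reliably peaks at the brush border. A briefer reaction is an alternative. The supporting evidence comes from limited imaging in fly tissue, so let your own images set the dose for every new compartment or slice preparation.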